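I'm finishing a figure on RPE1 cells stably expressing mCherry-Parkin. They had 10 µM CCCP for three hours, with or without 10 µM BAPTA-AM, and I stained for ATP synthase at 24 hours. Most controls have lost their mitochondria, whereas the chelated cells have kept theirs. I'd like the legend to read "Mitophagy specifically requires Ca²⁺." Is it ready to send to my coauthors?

Hold that legend, because 10 µM BAPTA-AM can block autophagy generally in these cells, producing the same picture. Repeat at 5 µM, which can reduce clearance without detectably affecting flux, alongside vehicle, 2.5 and 10 µM. That window is thinly documented, so confirm it yourself. With and without CCCP, blot LC3-II from wells given or denied bafilomycin A1 (200 nM, 2 h). The loading-corrected gain with bafilomycin is your flux. Build the figure around a dose that keeps this gain near vehicle and still inhibits clearance, even if it looks less dramatic.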